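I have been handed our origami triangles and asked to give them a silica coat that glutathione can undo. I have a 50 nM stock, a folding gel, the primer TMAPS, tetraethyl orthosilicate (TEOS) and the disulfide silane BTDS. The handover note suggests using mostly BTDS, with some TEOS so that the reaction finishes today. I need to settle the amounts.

If TEOS finishes the coat today, it probably does so before much BTDS gets in. Even as the smaller share, it could leave me with permanent protection. I will drop it and pay in reagent and time: six equivalents of TMAPS per nucleobase, then 125 of undiluted BTDS, rotating for four days. Findings elsewhere are sparse and mixed, so I need my own check. I will strip magnesium from glutathione-treated and untreated portions, looking for collapse only in the former. If both collapse, I will raise dose and time.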